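## A viable mutant that routine selection misses

A cell wall mutant can fail to turn up on the very medium where it grows normally once established. In walled *Kitasatospora viridifaciens*, selection on routine maltose-yeast extract medium (MYM) yields no *murG* deletions, while selection on high-sucrose L-phase medium (LPMA) yields them. The recovered mutant then develops and sporulates on MYM like its parent. Relying on routine agar alone would cost you the mutant and make a dispensable gene look essential.

Keep this in mind when deleting a wall synthesis gene from a walled bacterium. The warning sign is a knockout that keeps failing while others work, especially if the genome encodes a possible backup enzyme.

## Why the mutant survives

The mutant can grow with a wall because a second enzyme, MglA, substitutes for MurG. Why the selection medium matters is unknown. One possible explanation is that high osmolarity switches on *mglA*. Another is that LPMA keeps fragile cells alive until they acquire a compensating mutation.

## Recover on LPMA, compare on MYM

A workable route is to select the deletion on LPMA and move to MYM only afterwards. Use complete LPMA, which also contains horse serum, since sucrose alone is not known to be enough.

Which stage of construction needs LPMA is unclear, so stay on it until sensitive PCR confirms that no intact copy remains. Then compare the mutant with its parent after about a week on MYM. Normal appearance does not mean the deletion is free of effects: the *murG* mutant is more sensitive to penicillin and ampicillin.

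## Other genes and strains

The medium dependence is established for this one gene in one strain. It does not apply to *mglA*, which is readily deleted on MYM. LPMA also has limits: in a wall-deficient derivative of this strain, it does not yield cells that completely lack both *murG* and *mglA*.

For another wall gene or species, LPMA may or may not help, but failure on routine agar is still not proof of essentiality. Split one knockout transformation between routine agar and LPMA, alongside a dispensable gene deletion as a control. Count PCR-confirmed deletions per colony screened on each medium.

Run that comparison before calling the gene essential, and build your mutant on whichever medium yields confirmed deletions.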